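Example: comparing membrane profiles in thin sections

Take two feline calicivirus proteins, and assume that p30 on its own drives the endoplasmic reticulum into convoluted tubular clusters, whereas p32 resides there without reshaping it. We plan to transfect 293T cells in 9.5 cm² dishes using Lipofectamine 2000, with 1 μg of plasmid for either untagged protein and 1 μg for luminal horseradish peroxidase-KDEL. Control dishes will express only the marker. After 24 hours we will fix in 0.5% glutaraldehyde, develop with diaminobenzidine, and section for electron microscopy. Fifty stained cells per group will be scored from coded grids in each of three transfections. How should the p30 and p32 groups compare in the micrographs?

If I imagine getting the wrong answer despite normal-looking controls, I first suspect an interaction between the marker and the viral proteins, which marker-only dishes could not reveal. Could HRP-KDEL redirect them? It is a soluble luminal protein retrieved by the KDEL receptor, whereas the viral proteins associate with the membrane through their own hydrophobic sequences. There is no obvious targeting step that it would monopolise. To erase or reverse the comparison, it would have to disable p30 or give p32 a new activity while leaving control ER normal, which seems unlikely.

Next I work back to how I choose cells. Staining tells me that a cell has active HRP, but not that it expresses the untagged viral protein. If most stained cells lacked p30, I could miss its effect. However, plasmids mixed in the same lipid complexes usually enter the same cells, so I expect only modest dilution by marker-only cells. Likewise, a thin section can miss a cluster, lowering the fraction scored positive without creating clusters in the p32 group.

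I also wonder whether the most remodelled cells could lose their staining and go unscored. That would require p30 to nearly abolish HRP activity or retention throughout the cell, and reshaping membranes does not by itself imply that. Tubules connected to the ER should still contain the marker, HRP tolerates 0.5% glutaraldehyde, and enzymatic deposition makes even a reduced amount visible. I would revisit this only if stained cells were conspicuously scarce in the p30 dishes.

I therefore expect many more cells in the p30 group to show clusters of convoluted tubules with dark luminal product, appearing in section as packed round, oval and curved profiles, although not every cell will show them. The p32 group should resemble the marker-only controls, with a stained nuclear envelope and ordinary dispersed cisternae and tubules.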